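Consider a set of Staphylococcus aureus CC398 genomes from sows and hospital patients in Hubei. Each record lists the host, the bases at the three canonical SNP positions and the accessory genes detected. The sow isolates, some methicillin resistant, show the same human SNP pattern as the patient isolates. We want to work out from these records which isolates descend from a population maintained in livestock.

SNPs are inherited, so the canonical livestock alleles mark one branch, the classic Western livestock clade. A branch adapting to animals separately need not carry them. China has such a branch, including pig MRSA, and it therefore types as human.

Its members still share ancestry, so they will cluster with regional animal genomes if those are present. Hence, build a recombination-masked core-genome tree with Chinese animal and human genomes, susceptible isolates included, and international references. Assign by supported clade. Because host and farm conditions shape gene content, corroborate with missing immune evasion genes and tet(L), rather than the classic tet(M).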